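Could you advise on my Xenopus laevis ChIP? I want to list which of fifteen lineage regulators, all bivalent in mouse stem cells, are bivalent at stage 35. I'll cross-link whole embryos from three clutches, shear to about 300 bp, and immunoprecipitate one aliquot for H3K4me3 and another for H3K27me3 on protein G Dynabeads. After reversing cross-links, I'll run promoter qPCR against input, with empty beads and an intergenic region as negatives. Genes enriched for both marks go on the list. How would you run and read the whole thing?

Let's imagine that our list proves wrong despite clean beads and a negative intergenic region. Those controls test background, but neither tells us whether both marks came from the same chromatin. We lost that information when we pooled tissues and split the aliquots.

How much does that matter? By stage 35 we have muscle, neural tissue, epidermis and much else. A lineage regulator will typically carry H3K4me3 where it is active and H3K27me3 elsewhere. Even expression in roughly a tenth of cells could give clear enrichment for both. Shearing to 300 bp cannot separate those populations, so we should expect many double positives without true bivalency.

We should therefore use the planned ChIPs only to pick candidates. Then we run sequential ChIP, ideally on mononucleosomes from dissected tissue: pull down H3K4me3, elute gently, and pull down H3K27me3, also reversing the order. We include a second-round IgG or no-antibody control for carryover, active-only and repressed-only promoters, and primers that distinguish the L and S homeologues. We list a gene as bivalent only if second-round recovery clearly exceeds those controls across clutches. Otherwise, we can report only that both marks occur at that promoter somewhere in the embryo.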